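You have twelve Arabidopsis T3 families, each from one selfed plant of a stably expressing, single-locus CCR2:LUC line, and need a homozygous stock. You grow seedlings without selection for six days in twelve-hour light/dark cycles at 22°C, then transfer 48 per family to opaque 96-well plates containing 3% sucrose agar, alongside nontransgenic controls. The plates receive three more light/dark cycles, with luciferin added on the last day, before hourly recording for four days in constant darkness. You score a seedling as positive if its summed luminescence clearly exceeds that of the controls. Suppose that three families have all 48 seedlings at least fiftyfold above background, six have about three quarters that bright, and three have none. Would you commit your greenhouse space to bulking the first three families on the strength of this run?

A hemizygous parent with one insertion locus should give three quarters luminous offspring. The chance that all 48 sampled seedlings would be positive is then 0.75 to the 48th power, about one in a million, so sampling luck hardly threatens the choice even across twelve families. The split of three uniform, six segregating and three negative families also fits the expected 1:2:1, although so exact a match is partly chance.

Could a seedling without the transgene have scored as bright? Luciferin gives very little light without luciferase, and the nontransgenic controls show whatever background the plants and agar contribute. Delayed light from chlorophyll fades quickly in darkness and occurs in those controls too. Opaque wells keep spillover small, and the six segregating families show that dim seedlings remain recognizable among bright siblings, at about the expected frequency.

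The sucrose deserves a thought because it affects the circadian clock and helps sustain reporter rhythms in darkness. That would matter if I were estimating period or amplitude. Here I am summing four days of light to ask whether the reporter is present, and sugar cannot make a plant without luciferase shine fiftyfold above background. Differences in phase largely wash out in the same sum. Uneven luciferin uptake or silencing could make a carrier look dark, but that would lead me to discard a good family, and none of my three contains a dark seedling.

I also grew the seedlings without selection, so no antibiotic or herbicide removed the noncarriers before I counted. A second unlinked insertion could make a segregating family look more nearly uniform, but the line is known to have one locus, and the three-to-one families agree with that.

I am very confident that these three families came from homozygous parents. Another generation of testing would cost weeks with almost no prospect of changing the choice, so I would give them the greenhouse space now.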